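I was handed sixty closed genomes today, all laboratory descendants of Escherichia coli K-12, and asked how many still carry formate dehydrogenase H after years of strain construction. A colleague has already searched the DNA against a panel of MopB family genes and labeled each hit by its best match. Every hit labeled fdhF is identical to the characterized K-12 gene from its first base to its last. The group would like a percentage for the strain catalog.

Can I count these labels as they stand? Best matches mislead when a loose search collects distant relatives, because complex I NuoG resembles formate dehydrogenase while lacking its metal ligand. In that setting I would check every hit for the cysteine or selenocysteine, even with NuoG in the panel.

These hits, though, are exact, full-length copies of the characterized gene. That includes its selenocysteine codon, so none can be NuoG and another alignment would tell me nothing. I will count the genomes with an fdhF hit, divide by sixty, and send the percentage.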